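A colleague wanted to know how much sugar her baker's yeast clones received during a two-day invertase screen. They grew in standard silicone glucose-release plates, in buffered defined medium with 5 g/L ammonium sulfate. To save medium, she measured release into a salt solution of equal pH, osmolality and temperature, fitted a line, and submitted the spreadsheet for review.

Release curves from standard silicone plates depend on ammonium, which cuts measurable glucose delivery roughly in half once it reaches about 20 mM. Her medium holds about 75 mM, so the salt solution probably credits the yeast with double their feed. One high-release silicone escapes this effect, but she used the standard kind.

She should incubate sterile yeast medium in that plate type, sample three fresh wells at each time, and weigh to correct for evaporation. Fitting glucose mass against time over the linear region, with a free intercept, gives the rate and initial burst.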